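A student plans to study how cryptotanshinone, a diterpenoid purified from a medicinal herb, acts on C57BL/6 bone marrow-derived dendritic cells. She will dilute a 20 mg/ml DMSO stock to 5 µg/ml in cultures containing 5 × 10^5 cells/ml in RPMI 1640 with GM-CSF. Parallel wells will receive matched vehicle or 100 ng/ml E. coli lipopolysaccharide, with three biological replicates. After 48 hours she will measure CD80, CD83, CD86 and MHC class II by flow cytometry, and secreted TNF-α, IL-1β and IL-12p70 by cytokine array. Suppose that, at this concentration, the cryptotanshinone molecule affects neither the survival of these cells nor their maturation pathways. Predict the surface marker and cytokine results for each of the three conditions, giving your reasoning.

Let's ask what separates the treated wells from vehicle, besides the molecule itself. The dilution is 4,000-fold, so both contain 0.025% DMSO, which is low and cancels. So does background maturation from GM-CSF and handling.

Anything carried in the powder would not cancel, and endotoxin is the obvious candidate. For appreciable maturation we would need roughly 0.1 ng/ml, which at 5 µg/ml means 20 ng per milligram of compound, or around 200 endotoxin units per milligram. That is plausible for a herbal polysaccharide or aqueous extract. Cryptotanshinone, however, is a small lipophilic molecule, normally isolated by organic extraction, chromatography and crystallisation, which leave endotoxin largely behind. We have no reason to expect such heavy contamination.

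We therefore predict that cryptotanshinone will match vehicle. Both should show mostly immature cells, with moderate MHC class II, low to moderate CD80 and CD86, little CD83 and a spontaneously matured minority. Their cytokines should be low or undetectable. Lipopolysaccharide should raise all four markers, increase TNF-α strongly and induce IL-12p70. IL-1β should rise too, though probably more modestly, because efficient release benefits from a second inflammasome signal.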